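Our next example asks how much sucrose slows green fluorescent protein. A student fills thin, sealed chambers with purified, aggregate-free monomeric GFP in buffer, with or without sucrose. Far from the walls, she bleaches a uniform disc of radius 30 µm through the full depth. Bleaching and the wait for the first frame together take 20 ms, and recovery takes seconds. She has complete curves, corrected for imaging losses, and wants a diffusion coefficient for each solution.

Fit each curve with the ordinary one-component model for a uniform disc. For a quick estimate, use D = 0.224w²/t½, where w is the radius and t½ is the half-recovery time.

You may remember that this can mislead in nuclei. If a few percent of the molecules move slowly, they remain under the laser, bleach heavily and pull the fitted D down, even though the fast majority is unaffected. Whether free nuclear GFP has such a pool differs between laboratories' reports, so there you would simulate the bleach timing and check your residuals before adding one.

But look at what is in these chambers. It is a single purified species in a homogeneous liquid, with no cellular structures or aggregates to hold some molecules back. Sucrose raises the viscosity for all of them alike. Also, 20 ms is tiny beside a recovery lasting seconds, so the bleach is effectively instantaneous.

She should therefore glance at the residuals, as with any fit, and compare D across independent preparations. A lower value here means slower diffusion.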